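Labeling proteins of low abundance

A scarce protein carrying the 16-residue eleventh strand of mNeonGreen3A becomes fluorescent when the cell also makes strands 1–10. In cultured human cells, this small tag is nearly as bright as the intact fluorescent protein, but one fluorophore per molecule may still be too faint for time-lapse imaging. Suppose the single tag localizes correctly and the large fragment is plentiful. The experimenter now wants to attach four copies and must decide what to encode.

Redesign the strand before repeating it. Four native copies yield only about a third more light than one, probably because their hydrophobic residues stick together, although that explanation rests on structure prediction. Delete the final aspartate and two methionines from every copy, leaving positions 1–13. Prepare versions ending in one or two added aspartates, each with phenylalanine or tyrosine at position 12. Join the copies with five-residue glycine-serine spacers and fuse them to a folded protein. Select by comparing these arrays with the native array, because single tags can conceal the defect.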